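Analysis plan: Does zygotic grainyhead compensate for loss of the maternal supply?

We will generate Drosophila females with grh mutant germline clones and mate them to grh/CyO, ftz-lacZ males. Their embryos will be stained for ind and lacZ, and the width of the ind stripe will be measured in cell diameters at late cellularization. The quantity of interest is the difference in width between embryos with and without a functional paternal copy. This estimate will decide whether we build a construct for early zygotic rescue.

The default would be to make ovoD clones and group embryos by lacZ stripes. However, the common 2R ovoD chromosome is lethal over grh, so we will induce clones over FRT ubi-GFP and pick GFP-negative embryos before fixation.

Without maternal grh, ftz-lacZ may also go undetected, placing balancer carriers among the supposed nulls and masking compensation. The mechanism is uncertain, so we will first check that about half of suitably staged embryos stain. If far fewer do, we will validate another marker or report pooled widths without estimating compensation.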